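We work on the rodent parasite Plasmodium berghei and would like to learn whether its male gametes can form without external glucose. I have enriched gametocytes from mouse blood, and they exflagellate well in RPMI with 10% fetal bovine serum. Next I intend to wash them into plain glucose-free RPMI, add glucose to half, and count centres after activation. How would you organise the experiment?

A quick run could blame glucose for failures caused by losing serum. In P. falciparum, serum-free exflagellation is erratic even with abundant glucose. Keeping 10% is also misleading, since serum containing 5 mM glucose then supplies 500 µM, against that species' half-maximal requirement near 100 µM. About 0.1% human serum preserves its response while adding only 5 µM.

Those values are not established for your species or bovine serum, so treat 0.1% as a starting point.

1. Measure your serum's glucose and multiply by the serum fraction to estimate its contribution.
2. Try 10%, 2%, 0.5%, 0.1% and no serum, each with and without 2 g/L glucose, on at least three independent preparations. One good serum-free day cannot demonstrate reliability.
3. Wash three times in the matching medium, serum included, working quickly under your usual non-activating conditions.
4. Activate and count as usual, normalising to the sample with glucose and 10% serum.

Adopt a level that consistently matches the control with glucose and gives no centres without it. If centres persist at negligible background glucose, your parasite's requirement may differ.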